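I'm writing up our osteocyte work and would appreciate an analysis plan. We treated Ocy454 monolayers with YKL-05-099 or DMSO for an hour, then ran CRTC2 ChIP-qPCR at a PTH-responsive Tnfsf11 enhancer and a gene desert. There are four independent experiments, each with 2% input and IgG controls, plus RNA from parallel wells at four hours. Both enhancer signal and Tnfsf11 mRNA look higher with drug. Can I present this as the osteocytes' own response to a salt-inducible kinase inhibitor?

Yes, provided the increase holds up when you quantify it. I would hesitate if this were bone from dosed mice, because the compound can raise parathyroid hormone (PTH), and the tissue may then be responding to both. That rise varies between reports and would need checking in serum in any later animal work. Your monolayers have no parathyroid glands to supply the hormone, so the ordinary analysis is appropriate.

1. Adjust each input Ct to represent all of the chromatin. For a 2% input, subtract log2(50), which is 5.64 cycles.

2. Calculate percent input as 100 × 2^(adjusted input Ct − IP Ct). Do this for CRTC2 and IgG at both regions, averaging technical wells first. The formula assumes that your primers amplify with close to 100% efficiency.

3. Check the background. In treated cells, CRTC2 at the enhancer should clearly exceed both IgG and the gene desert.

4. Divide the drug value by the DMSO value within each experiment. Plot percent input as well, since a DMSO signal near background makes the ratio unstable.

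5. Run a paired test on the log-transformed values, using the four experiments as your replicates. Report the geometric mean fold change and its confidence interval.

6. Calculate relative Tnfsf11 expression as 2^(−ΔΔCt), using a stable reference gene and the four-hour DMSO wells.

If both increases are supported, write that YKL-05-099 recruits CRTC2 to this enhancer and induces Tnfsf11 in cultured osteocytes. This fits the known mechanism, in which inhibiting salt-inducible kinases lets CRTC2 enter the nucleus. Give the concentration, and allow for off-target activity as you would with any single kinase inhibitor. You can proceed with the manuscript without PTH assays or a receptor antagonist.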